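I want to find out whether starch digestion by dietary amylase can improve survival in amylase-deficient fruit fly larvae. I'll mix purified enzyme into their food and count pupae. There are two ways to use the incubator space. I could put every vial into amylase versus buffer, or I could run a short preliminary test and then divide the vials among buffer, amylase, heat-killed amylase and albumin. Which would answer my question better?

My claim concerns catalysis, and two groups would lump that together with any benefit of added protein. Inactive protein partly rescues pectinase-null leaf beetle larvae. In flies, that is a risk I need to check, so I'll first compare buffer with albumin at the planned enzyme mass. If albumin helps, I'll plan for smaller differences, remembering that half the gap needs about four times the larvae. Active minus verified inactive amylase will estimate catalysis, and albumin minus buffer will estimate the protein benefit. I'm taking the second option, with protein masses matched.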